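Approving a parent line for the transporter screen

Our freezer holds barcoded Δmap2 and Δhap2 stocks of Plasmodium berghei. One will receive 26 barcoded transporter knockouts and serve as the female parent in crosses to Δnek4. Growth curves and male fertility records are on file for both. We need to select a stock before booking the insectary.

Lines are usually approved on male sterility and healthy blood growth, which miss defects after fertilization.

1. Try Δhap2 first, because Δmap2's barcode share, although reliably 50% in blood, sags and fluctuates in oocysts and sporozoites.
2. Run a small replicated cross through to glands, as this preference has limited support.
3. At each stage, divide background reads by background plus target reads. Expect half when every mutant carries one of each barcode.
4. Reject stocks whose mosquito values decline or spread beyond those in blood, because their hits would be unreliable.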